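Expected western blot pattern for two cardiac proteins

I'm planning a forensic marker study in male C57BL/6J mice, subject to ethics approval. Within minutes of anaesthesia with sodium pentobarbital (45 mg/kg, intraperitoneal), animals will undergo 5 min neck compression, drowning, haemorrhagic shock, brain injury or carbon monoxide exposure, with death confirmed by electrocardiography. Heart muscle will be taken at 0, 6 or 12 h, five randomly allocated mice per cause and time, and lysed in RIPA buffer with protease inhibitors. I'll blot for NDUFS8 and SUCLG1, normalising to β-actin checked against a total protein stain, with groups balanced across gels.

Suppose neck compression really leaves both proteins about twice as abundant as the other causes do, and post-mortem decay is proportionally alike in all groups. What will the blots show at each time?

Band intensity reflects antibody binding to extracted, denatured protein, regardless of enzyme activity. Pentobarbital can inhibit complex I, which contains NDUFS8, but inhibition does not remove the subunit. Mitochondrial proteins generally turn over in days, and every group receives the same dose minutes before death, so the anaesthetic is very unlikely to create or erase a twofold difference.

Retained blood differs between congested and exsanguinated hearts, and an anti-mouse secondary could detect endogenous light chain near 25 kDa, close to NDUFS8 at about 23 kDa. A secondary-only blot would reveal this, and it would not explain SUCLG1 at about 35 kDa. Post-mortem loss of β-actin could inflate later normalised values, but equal proportional decay cancels between groups at each time, and the total protein stain would expose it. Without a real effect, time-matched groups should therefore look alike.

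Under the stated assumptions, both bands should be about twice as strong after neck compression as after the other causes at 0, 6 and 12 h, within the linear detection range. Absolute signals will fade to whatever extent the proteins decay, while the ratio between groups stays near two.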